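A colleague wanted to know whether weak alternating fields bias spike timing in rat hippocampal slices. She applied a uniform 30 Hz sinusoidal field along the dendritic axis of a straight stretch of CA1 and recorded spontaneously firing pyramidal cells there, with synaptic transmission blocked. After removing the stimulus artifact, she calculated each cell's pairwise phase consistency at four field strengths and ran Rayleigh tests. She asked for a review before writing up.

Her analysis is appropriate. These statistics can miss entrainment in or downstream of folded tissue, where oppositely oriented cells respond on alternate half-cycles and their combined output produces two canceling phase peaks. Her pyramidal cells are aligned, and the blockers remove converging input. The weak field should therefore favor one phase per cycle, which ordinary pairwise phase consistency measures well. There is no reason to add a score on doubled phases. She should plot consistency against field strength, correct the Rayleigh tests for multiple comparisons, and write it up.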